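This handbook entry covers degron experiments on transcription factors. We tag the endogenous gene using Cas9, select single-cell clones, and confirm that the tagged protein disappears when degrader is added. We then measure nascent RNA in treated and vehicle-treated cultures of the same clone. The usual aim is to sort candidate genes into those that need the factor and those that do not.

1. Quantify the factor in untreated clones against a dilution series of parental lysate on the same blot. Use a loading marker and an antibody to the factor itself, since parental cells lack the tag. Tagging and selection can leave a viable clone with little protein, and degrading that remainder may expose only the most sensitive genes. A vanishing band does not establish a normal starting amount.

2. Choose clones near the parental level and include parental RNA. The vehicle sample shares any deficit of its clone, so it cannot reveal one.

3. Confirm several known targets, because one strong responder may need very little factor.

4. If the parent differs from both treated and untreated cultures, restore the factor in steps up to the parental amount. This separates dosage from other clonal changes. Acute knockdown in the parent helps check for adaptation.

5. Record the starting level beside every negative result. When it is low or unknown, write "no response detected in this clone," because the gene may still depend on the factor at normal abundance.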